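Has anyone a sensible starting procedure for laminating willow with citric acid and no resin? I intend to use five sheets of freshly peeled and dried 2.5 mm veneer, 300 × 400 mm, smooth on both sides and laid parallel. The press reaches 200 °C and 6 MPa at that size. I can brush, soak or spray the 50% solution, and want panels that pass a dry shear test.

Best answer: The usual concern with no resin is that nothing will fill the gaps in rough veneer, but yours is smooth.

The decision I'd spend time on is whether treated surfaces will end up facing each other. In joints formed from the substrate's own polymers, it is unsafe to reason that if one coat is good, two are better. The extra coat can be destructive, though no explanation for that has been tested.

This warning comes from poplar, where citric acid bonds well from one side of a joint and gives severe delamination when applied equally to both. Willow is a relative, which is grounds for suspicion and no more. If it behaves similarly, soaking or brushing all over would give you split panels, and you might write off a usable timber.

Begin with one sprayed face against one untreated face throughout. For your sheets, that means 16 g of solution (134 g/m²) on the upper side of all but the top ply. Mark those sides, dry at 60 °C for six hours and keep them upward when stacking. Borrow the poplar schedule at 180 °C: 1.5 MPa for five minutes, 3.0 for ten, and 1.5 then 0.5 for two and a half each.

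In the same trial, include replicates with 8 g on both mating faces and with 16 g on both. Comparing their cut edges and dry shear, with 1 N/mm² as the pass mark, should reveal whether willow is sensitive to the second coat, the larger dose or neither.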